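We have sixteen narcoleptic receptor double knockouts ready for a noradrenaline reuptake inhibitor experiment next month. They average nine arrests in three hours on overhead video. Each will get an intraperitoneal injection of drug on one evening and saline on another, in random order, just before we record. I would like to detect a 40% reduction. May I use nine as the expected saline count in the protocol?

Yes, use nine and run the crossover as planned. A near-zero control rate is the right expectation after pontine cannulation and infusion shortly before recording, which together can remove around 95% of arrests and hide any further reduction. Your injections are intraperitoneal, and saline given that way leaves the count close to its untreated level, so no discount is called for. With nine control arrests each, about nine mice give 80% power for a 40% drop at a two-sided 5% level. Sixteen provides some room for variation between evenings.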